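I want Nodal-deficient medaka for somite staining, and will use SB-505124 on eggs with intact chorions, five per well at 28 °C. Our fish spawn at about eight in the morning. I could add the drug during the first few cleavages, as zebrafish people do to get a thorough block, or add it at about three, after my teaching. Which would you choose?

Best answer. Your options fall at different developmental stages, and the case for the first rests on experience with another species. Starting sooner only makes a block more thorough if the organism can withstand treatment at that age, and this can differ even between animals that use the same pathway.

Your morning slot catches cleaving embryos, whereas three o'clock, seven hours after fertilization, should catch blastulae. Medaka exposed to SB-505124 before the blastula stage fall apart, so the apparently safer option can be expected to leave you nothing to stain. This is an unexplained observation from one strain, but it is enough to decide your timetable.

Take the afternoon slot. Check under the microscope that the embryos have reached stages 10–11, and remove any that lag behind. Don't let the job slide into gastrulation, by which time Nodal will already have acted. Add 0.75 µL of 10 mM stock per mL to give 7.5 µM, and leave it on. That is enough even with the chorion in place, so you don't need the 50 µM common in zebrafish. Keep solvent-treated siblings alongside, and by late segmentation look for missing somites, badly disrupted nervous systems and, in many embryos, a single eye.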